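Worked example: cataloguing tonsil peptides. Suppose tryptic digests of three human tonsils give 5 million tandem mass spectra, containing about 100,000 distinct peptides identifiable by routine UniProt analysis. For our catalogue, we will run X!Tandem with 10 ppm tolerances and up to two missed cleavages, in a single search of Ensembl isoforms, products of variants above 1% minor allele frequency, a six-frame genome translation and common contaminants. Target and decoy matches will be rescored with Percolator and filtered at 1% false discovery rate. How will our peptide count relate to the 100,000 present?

Let's imagine that our catalogue turns out badly even though Percolator reports a tidy 1% false discovery rate. What could that figure have missed? Decoys estimate how many accepted matches are wrong, but they don't count the correct matches we rejected.

That takes us back to the database. Isoforms and common variants add relatively few distinct peptides, because they mostly repeat known sequence. Six frames of a three-billion-base genome, however, give about six billion codons, against roughly eleven million residues in the canonical proteome. Even allowing for stops and repeats, we have tens to hundreds of times more candidates, almost none of them made in tonsil. Each spectrum's best chance match improves, so the score needed to hold 1% rises and weaker true matches drop out. Our 10 ppm tolerance narrows both searches similarly, leaving that expansion intact. Percolator recovers some losses, but peptides seen in only one or two modest spectra remain vulnerable. Real new peptides, perhaps hundreds to a few thousand, are unlikely to compensate.

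We should also ask what the 1% applies to. If we accept roughly 1.5 million spectrum matches, about 15,000 are wrong. Correct matches pile onto the same peptides while wrong ones scatter, so filtering only at spectrum level could add around ten thousand false peptides and disguise much of the loss.

At a proper peptide-level 1%, we should therefore expect substantially fewer than 100,000, with 60,000 to 80,000 as a rough estimate that depends on spectral quality. We should search the annotated proteins, variants and contaminants first, then take unmatched spectra to the six-frame translation, estimating the error rate separately for novel peptides. A UniProt-only search of the same spectra will show how much the combined search costs.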